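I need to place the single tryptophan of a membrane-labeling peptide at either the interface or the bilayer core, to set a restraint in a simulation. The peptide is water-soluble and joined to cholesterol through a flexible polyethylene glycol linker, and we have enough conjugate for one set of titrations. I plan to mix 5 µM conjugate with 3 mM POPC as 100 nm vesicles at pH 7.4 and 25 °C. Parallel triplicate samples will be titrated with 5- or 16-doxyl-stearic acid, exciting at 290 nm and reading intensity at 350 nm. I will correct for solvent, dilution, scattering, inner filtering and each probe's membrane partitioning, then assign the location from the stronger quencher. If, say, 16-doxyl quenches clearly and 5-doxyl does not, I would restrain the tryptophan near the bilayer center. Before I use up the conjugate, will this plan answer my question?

Cholesterol should anchor your conjugate efficiently at 3 mM lipid, and one conjugate per 600 lipids makes crowding or bilayer disruption unlikely. Your corrections also cover the main optical artifacts and unequal uptake of the probes. But anchoring the cholesterol does not locate the tryptophan. A water-soluble peptide on a flexible PEG linker may spend most of its time in the water above the membrane, and your rule has no way to return that answer.

Would such a tryptophan at least be untouched by both quenchers? Not necessarily. The doxyl group is somewhat polar, and at carbon 16 it sits on a very mobile chain end that can bend up to the surface. Some fatty acid probe also remains in the water, where it can meet or bind to an exposed peptide. Correcting for partitioning tells you how much probe is in the bilayer, but does not remove quenching caused by the remainder. The two isomers need not contribute equally by either route.

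Stronger quenching by 16-doxyl could therefore occur without deep insertion. Indeed, your example would make me uneasy, because the probes' depth distributions overlap, and I would expect a buried tryptophan to feel 5-doxyl to some extent. If you accepted the ranking, you might force a soluble peptide into the hydrocarbon core, and the simulation would obligingly deform the membrane around your mistake.

Intensity at 350 nm alone cannot settle this, but a full spectrum helps and consumes nothing. Tryptophan in water peaks near 350 nm, whereas burial in the core usually shifts it to about 330 nm or below. I suspect yours is exposed, although tethering can promote binding even for a soluble peptide.

I would not run the plan as written. Record blank-subtracted emission spectra of your vesicle samples first, and spend one small aliquot on acrylamide quenching to test access from water. Proceed with the doxyl titrations only if you see both a blue-shifted peak and protection compared with free tryptophan. Otherwise, save the rest and apply neither depth restraint.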